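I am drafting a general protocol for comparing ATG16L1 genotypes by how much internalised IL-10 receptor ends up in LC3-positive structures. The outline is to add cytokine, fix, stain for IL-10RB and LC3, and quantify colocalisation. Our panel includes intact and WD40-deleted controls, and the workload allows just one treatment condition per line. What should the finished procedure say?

With only one condition available, cytokine alone is the wrong one to pick. It yields minimal IL-10RB/LC3 colocalisation even with intact ATG16L1, most likely because contact is short-lived. Specify bafilomycin A1 followed by cytokine, so that slower turnover makes the genotype difference visible.

Explain the choice in the protocol, since readers may assume that anything requiring WD40 is blocked by this inhibitor. That holds for V-ATPase-driven lipidation, such as the response to ionophores, but does not extend to this assay.

The procedure should read as follows. Expose cells with matched, stable LC3B expression to 75–100 nM bafilomycin for one to two hours. Continue the drug through a 30-minute stimulation with about 50 ng/ml IL-10. Fix for five minutes in pure methanol at −20°C. For every cell, report total receptor vesicles and the proportion that are LC3-positive, and estimate coincidental overlap by offsetting one channel.

The schedule is provisional, so confirm that it resolves your controls before comparing other genotypes. A positive result does not prove lipidation on the receptor's own membrane.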